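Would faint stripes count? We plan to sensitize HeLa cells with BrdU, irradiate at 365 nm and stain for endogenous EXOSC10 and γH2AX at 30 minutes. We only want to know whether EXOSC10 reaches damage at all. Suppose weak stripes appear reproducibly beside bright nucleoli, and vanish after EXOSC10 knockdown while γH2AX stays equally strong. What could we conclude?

Best answer: Bleed-through is the obvious objection, but it would persist in the knockdown along with γH2AX.

More interesting is that most of your protein sits somewhere other than where you're measuring. A crowded compartment dominates an image and probably limits what can leave, so EXOSC10 recruitment tends to be underestimated. That's why people release it from nucleoli with 40 nM actinomycin D for an hour beforehand, a dose that inhibits RNA polymerase I while largely sparing the polymerase II activity that recruitment appears to need.

To mislead you, though, this bias needs a negative result or a question about amounts, and you would have neither. It hides stripes and cannot create them. Run the experiment as planned, and if those stripes appear, conclude that EXOSC10 is recruited.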